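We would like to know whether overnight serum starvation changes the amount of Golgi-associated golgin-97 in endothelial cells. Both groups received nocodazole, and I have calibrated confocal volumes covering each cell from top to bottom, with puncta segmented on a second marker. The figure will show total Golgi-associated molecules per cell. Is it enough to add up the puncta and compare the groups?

Yes, add them up. Nocodazole can leave mini-stacks in pairs, which matters when puncta are counted as single stacks or used to calculate content per stack. Evidence on its frequency is mixed, so check at higher resolution if you ever need those quantities. Your endpoint is a total per cell, and two stacks contribute the same molecules whether they are outlined together or apart. Subtract background, convert to molecules, sum within each cell, and compare the groups across independent cultures. No length-based adjustment is needed.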